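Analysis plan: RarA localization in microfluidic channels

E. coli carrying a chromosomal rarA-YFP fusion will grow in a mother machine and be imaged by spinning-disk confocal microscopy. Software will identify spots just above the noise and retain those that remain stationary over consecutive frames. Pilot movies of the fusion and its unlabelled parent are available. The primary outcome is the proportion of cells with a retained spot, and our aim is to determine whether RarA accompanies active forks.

The customary comparison with the unlabelled parent misses spots caused by the fluorophore itself, which can look immobile and fork-positioned in some 30% of cells. Our baseline will instead be YFP alone under rarA expression signals, processed through the same pipeline. We will conclude fork association only if growing fusion cells exceed both that baseline and non-replicating fusion cells by more than replicate variation. Replisome subunits of known stoichiometry will define the detection limit for any negative result. Because findings vary among setups, each imaging session will include a fresh baseline measurement.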